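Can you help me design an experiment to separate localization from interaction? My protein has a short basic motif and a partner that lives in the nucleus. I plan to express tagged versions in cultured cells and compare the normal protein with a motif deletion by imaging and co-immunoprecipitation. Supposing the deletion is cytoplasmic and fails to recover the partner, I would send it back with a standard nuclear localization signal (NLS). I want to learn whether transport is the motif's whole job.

Co-immunoprecipitation recovers whatever stays attached to your bait, including proteins held through intermediaries or through sequence you added. A rescued deletion therefore reports on the engineered protein, new NLS included. This matters for tagged Arabidopsis VIN3 and VAL1 overexpressed in HEK293T cells. There, an NLS placed far away restores association, whereas altering one native motif residue eliminates most or all of it despite nuclear localization. How widely that extends is not known, so test your pair as follows.

1. Above all, make point mutants with no added NLS. Identify the classical core of four residues and alter just the third, which contributes least to binding the import receptor, importin.
2. Use alanine for one mutant. If there is a nuclear paralog that associates poorly, copy the third residue of its NLS into another.
3. Image the cells to establish that each mutant is nuclear. Replace any that is cytoplasmic with a different substitution.
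4. Precipitate the mutants, wild type, deletion, rescued deletion and a tag-only control together. Match the inputs so that poor expression cannot pass for poor association.
5. Read the mutants first. Normal association leaves the binding role undecided, since the untouched basic residues could act in both transport and binding. Loss from a well-expressed nuclear mutant shows that being in the nucleus does not suffice.
6. Follow a loss by mixing purified proteins with and without importins. This addresses two explanations that remain conjecture: the added NLS could stand in for a native contact, or importins could link the proteins and grip the mutant firmly enough only for transport.

If the pattern from cells reappears without importins, you have support for a separate binding function. If it requires them, you have support for bridging. If wild type binds in neither mixture, the assay has decided nothing. Build the point mutants along with the deletion, and put them in your first experiment.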